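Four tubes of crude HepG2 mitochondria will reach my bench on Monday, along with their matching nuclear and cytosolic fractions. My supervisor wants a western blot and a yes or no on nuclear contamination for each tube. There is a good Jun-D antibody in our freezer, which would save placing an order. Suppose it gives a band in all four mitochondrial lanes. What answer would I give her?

Jun-D, like c-Jun, resides in HepG2 mitochondria as well as in nuclei, so even a good preparation shows it. Those four bands would not answer her question. I need histone H3, which is plentiful in chromatin and does not package mitochondrial DNA, plus VDAC1 to identify the mitochondria. I'll order both antibodies, load equal protein from all three fractions, and keep the Jun proteins off my purity panel. With H3 strong in the nuclear lane, I'll pass each tube that shows VDAC1 and no H3.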